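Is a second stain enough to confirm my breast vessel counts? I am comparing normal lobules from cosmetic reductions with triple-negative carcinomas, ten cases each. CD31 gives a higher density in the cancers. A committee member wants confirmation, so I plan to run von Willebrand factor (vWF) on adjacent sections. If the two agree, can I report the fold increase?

Agreement would not settle it, because those stains can miss the same vessels. Normal lobular capillaries are often negative for both in sections, and most may appear only when you add CD36. Carcinoma vessels usually stain for CD31 but seldom for CD36, so you need that pair together.

Co-stain them, including vimentin to help screen out plasma cells, and set cutoffs with primary antibodies omitted. Choose fields anatomically, since CD31 hotspots can skip capillary beds. After excluding adipocytes, verify CD36-only profiles by their laminin covering, single-file erythrocytes, and continuity with CD31-positive vessels. Score each vessel with either signal once, pericytes included, per square millimeter of lobular or tumor stroma.

For each group, calculate m = CD36-only vessels / all vessels. CD31 alone inflates your fold change by (1 − tumor m) / (1 − normal m). Missing half the normal vessels and no tumor vessels would double it.

Not every lab finds this pattern, so measure m yourself after titrating CD31 on lobular capillaries. Report the fold change from the combined count.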